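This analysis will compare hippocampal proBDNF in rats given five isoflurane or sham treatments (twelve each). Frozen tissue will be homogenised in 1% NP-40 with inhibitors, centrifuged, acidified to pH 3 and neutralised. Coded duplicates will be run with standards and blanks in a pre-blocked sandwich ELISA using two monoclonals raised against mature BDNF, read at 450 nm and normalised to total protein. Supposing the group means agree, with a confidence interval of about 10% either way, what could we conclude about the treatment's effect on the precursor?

I start with what makes the colour at 450 nm: any molecule that both monoclonals can bind. Both were raised against mature BDNF, whose sequence is also contained in proBDNF. The assay will therefore see mature BDNF and probably the precursor too, with an efficiency that depends on whether the prodomain obstructs either epitope. Nothing in this pair selects for the precursor.

Could the preparation supply that selectivity? NP-40 extracts both forms, and the inhibitors limit cleavage after homogenisation. Acidification and neutralisation can free BDNF from binding partners and improve detection, but they don't separate the forms. If these extracts contained no proBDNF at all, I would still expect good signals, tight duplicates and clean blanks.

That would matter less if the precursor dominated the signal, but in adult rodent hippocampus the mature form generally predominates. Taking proBDNF as roughly a tenth of the total, for illustration, and assuming equal detection, a 50% rise would move the reading by only 5%. Even doubling it or losing it completely would only reach the edge of the confidence interval. Poorer recognition of the precursor would hide still more.

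I also wonder about processing. If isoflurane slowed cleavage, proBDNF could rise while mature BDNF fell, leaving their sum unchanged. I have no reason to assume that happens, but this result couldn't exclude it.

So I could conclude that extractable BDNF immunoreactivity per unit protein, probably mostly mature BDNF, differs by no more than about 10% at this sampling time. I could not conclude that the precursor is unaffected. To answer that, I would use an ELISA with a prodomain-specific antibody, checked against both recombinant forms, or an immunoblot separating proBDNF at about 32 kDa from mature BDNF at about 14 kDa, reserving aliquots before acidification.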